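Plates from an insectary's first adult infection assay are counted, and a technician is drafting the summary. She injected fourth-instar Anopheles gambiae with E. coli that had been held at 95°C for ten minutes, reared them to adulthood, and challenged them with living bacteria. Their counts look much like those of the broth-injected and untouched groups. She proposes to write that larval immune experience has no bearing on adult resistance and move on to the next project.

**1. The larval inoculum was dead, and metamorphosis came before the challenge. Why does that matter?**

Protection across life stages appears to need a stimulus that stays in the body. Killed cells may be cleared too early, so her flat result cannot exclude an effect of live infection.

**2. What should she do before writing her conclusion?**

She should repeat her groups and add two. The essential one receives roughly 34,000 living, tetracycline-sensitive E. coli in 69 nL, confirmed by plating. The other receives undegradable 1 µm carboxylate-modified beads (0.2% solids in PBS). Adults get a similar dose of a resistant strain on day five and are plated singly on tetracycline 24 hours later, which keeps larval bacteria out of the counts. Three trials with ten adults per sex and group are the minimum.

**3. How should she read the repeat?**

Allowing for sex and its interaction with treatment, she can expect both additions to at least halve loads, though evidence across colonies is lacking. If both fail, she should examine her injections. If unchallenged adults retain bacteria on antibiotic-free plates or have extra hemocytes, the right term is transstadial immune activation.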